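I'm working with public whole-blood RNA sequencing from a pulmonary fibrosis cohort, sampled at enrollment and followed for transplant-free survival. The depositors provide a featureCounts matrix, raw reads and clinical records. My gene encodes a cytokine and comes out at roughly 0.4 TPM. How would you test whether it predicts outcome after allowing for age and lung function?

Requantify the reads with a separate pipeline, such as Salmon. With so few reads, processing can reshuffle patients and change the survival answer, which one matrix would conceal. Evidence outside tumors is thin, so measure it here.

Declare your primary source before examining outcomes. In shared patients, calculate Spearman and Pearson correlations and median-split agreement. Standardize each source's normalized log values as (x − mean)/SD, then fit Cox models with identical patients and covariates. Publish the agreement and both hazard ratios with intervals. If conclusions diverge, keep the primary and label it processing-sensitive.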